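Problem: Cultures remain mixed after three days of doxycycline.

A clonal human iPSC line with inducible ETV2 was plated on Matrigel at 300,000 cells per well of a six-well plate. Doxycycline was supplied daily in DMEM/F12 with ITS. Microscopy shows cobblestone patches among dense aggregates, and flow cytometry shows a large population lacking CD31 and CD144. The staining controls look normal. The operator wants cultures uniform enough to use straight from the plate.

Such cultures arise when sparse seeding and supplemented media are carried over from other differentiation protocols. ITS supplies insulin, which lowers purity during ETV2-only induction, and the aggregates are probably unconverted cells. Standard B-27 also supplies insulin. Switching to Advanced DMEM/F12 will not help, as it contains insulin too and gives only around one-third purity. Even mTeSR leaves roughly a fifth of cells unconverted.

Correct the run as follows.

1. Check the bottle's formulation, and use plain DMEM/F12 without insulin, serum or growth factors.
2. Raise seeding to about 2 million cells per well (range 1–3 million), in mTeSR with 10 µM Y-27632.
3. Confirm near confluence a day later, and rinse thoroughly.
4. Add the plain medium with 1 µg/mL doxycycline, replacing it at 24 and 48 hours.
5. Collect with Accutase at 72 hours and repeat the staining.

Look for cobblestones throughout and purity above 95%. A net loss of cells is normal. Few clones have been characterized, so confirm performance in three separate runs.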